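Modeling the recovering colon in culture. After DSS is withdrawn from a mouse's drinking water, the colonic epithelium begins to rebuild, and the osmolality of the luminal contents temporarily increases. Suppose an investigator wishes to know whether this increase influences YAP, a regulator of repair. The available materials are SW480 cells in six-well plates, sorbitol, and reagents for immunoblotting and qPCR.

The decisive choice is the dose. The luminal increase is roughly 100 mOsm/kg, equivalent to about 0.1 M sorbitol. At this intensity, OXSR1 restrains the Hippo kinases through RhoB and F-actin, and inhibitory YAP phosphorylation declines. Standard stress protocols use 0.2 to 0.5 M, which activates LATS and drives phosphorylation upward. They therefore model a different response.

Add 222 µL of 1 M sorbitol, dissolved in medium, to each 2 mL well, and give control wells the same volume of plain medium. Lyse at 20 minutes. Look for reduced phospho-S127 and phospho-S381 relative to total YAP, and confirm increased CTGF and CYR61 expression in parallel wells. Resist doubling the dose to improve a faint change, since its direction may flip. The decline should disappear in OXSR1 knockout cells but survive knockdown of NLK, a kinase involved in severe stress.

The mild response rests on sparse evidence and has not been seen consistently across laboratories. Establish it in your own line by comparing 0, 0.05, 0.1, 0.2 and 0.4 M at one time and density.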